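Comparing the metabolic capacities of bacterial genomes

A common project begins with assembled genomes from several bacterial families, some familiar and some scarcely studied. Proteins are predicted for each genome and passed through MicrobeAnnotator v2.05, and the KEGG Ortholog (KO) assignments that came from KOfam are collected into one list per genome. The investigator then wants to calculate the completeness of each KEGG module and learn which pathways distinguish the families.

Some KOfam profiles were built from too few sequences to have a bit score threshold. This MicrobeAnnotator version accepts any hit to them, whatever its score or e-value, so even KOfam-only lists inflate completeness. Before scoring modules, identify these KOs in your release's profile metadata and delete them. To retain one, score its profile against its own source sequences and require hits to reach the lowest score. Existing thresholds also miss real homologs. For each unannotated protein, gather unfiltered hits with e-values at most 1e-5 and at least half the threshold score, and assign a KO only if all agree.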